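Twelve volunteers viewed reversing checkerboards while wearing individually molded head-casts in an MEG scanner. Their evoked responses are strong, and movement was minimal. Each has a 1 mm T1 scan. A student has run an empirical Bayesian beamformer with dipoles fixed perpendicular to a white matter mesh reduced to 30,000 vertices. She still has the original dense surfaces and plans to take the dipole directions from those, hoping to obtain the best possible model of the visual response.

**1. Should she expect the dense white surface to improve her model?**

No. Restoring its normals, or averaging them over patches, turns the dipoles by only about 10°. Even with a good signal-to-noise ratio (SNR), MEG needs a difference of roughly 15° to tell orientations apart. A finer normal also still describes a single boundary, which cortical columns may cross obliquely.

**2. What should she build instead?**

She should build link vectors, which run from each white vertex to its pial partner. They lie about 25° from the white normals, enough to matter, and usually improve fit.

She starts with white and pial surfaces whose vertices correspond one to one. She decimates one by removing vertices, keeps those same survivors in the other, and copies the triangulation. Reducing them separately would destroy the pairing. Each source stays at its white position w and points along (p − w)/‖p − w‖, where p is the pial partner. She then recomputes the lead fields.

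**3. How can she tell whether it helps her volunteers?**

Before inverting, she gives the candidates a consistent sign and computes atan2(‖a × b‖, a · b) for directions a and b at every vertex. A mean below about 15° promises little. To calibrate that limit, she simulates patches at her own SNR, inverts with directions rotated in steps of about 7°, and finds where free energy drops 3 below the true model's.

Next she inverts identical real data under each candidate and subtracts the free energy of her original model. She counts differences above 3 and below −3 separately, then compares orientation methods and location surfaces across volunteers with random-effects family inference. She also inspects peaks, which may move by around a centimeter. These checks matter because the supporting evidence is thin, and better fit does not establish the true direction of the columns.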